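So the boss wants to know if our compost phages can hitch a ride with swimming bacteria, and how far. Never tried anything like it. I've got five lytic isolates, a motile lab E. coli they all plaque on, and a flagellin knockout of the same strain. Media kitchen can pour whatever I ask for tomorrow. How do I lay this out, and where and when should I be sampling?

Let the bacteria swim through a phage spot, then look for phage beyond it.

1. Order 15 cm plates of 1% tryptone, 0.5% NaCl and 0.3% agar, plus overlay supplies and any calcium or magnesium your phages need.
2. Inoculate 2 µl of culture near one edge, with about 100,000 PFU spotted 1 cm ahead.
3. Run each phage in triplicate with swimmers, knockout and no cells, plus swimmers alone. Incubate upright and humid at 30 °C.
4. Mark fronts at roughly 4, 8 and 24 hours. As they near the far wall, take plugs every 2 cm, including lysis edges and the front. Leftover attractant can draw a cleared wedge shut with phage still riding at the join, so sample any kink and its thin trail.
5. Elute, filter and plaque them.

Phage beyond both controls indicates hitchhiking. If it reaches the end, move to long trays or 24 cm plates for two days or more. If the front dies, use a hundredfold less.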